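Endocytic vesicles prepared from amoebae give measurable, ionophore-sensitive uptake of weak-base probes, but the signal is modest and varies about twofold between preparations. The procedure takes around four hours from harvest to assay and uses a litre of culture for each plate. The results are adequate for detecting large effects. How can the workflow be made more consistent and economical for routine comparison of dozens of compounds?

Make one large pooled batch, freeze single-use aliquots, and shrink the assay, so that every compound meets the same material.

- Harvest at a fixed density in log phase. Snap-freeze concentrated vesicles in buffer with 210 mM sucrose and store at −80 °C, first confirming that a thawed aliquot retains ATP-dependent uptake.
- For Dictyostelium, try a quick pelleting prep in sucrose and HEPES-Tris with under about 25 mM monovalent ions, since salt and long purification can drain acidity. Results vary between labs, so compare it with your current prep.
- Move to 384-well plates at 20 to 30 µL, titrating protein and probe for the best ionophore-sensitive signal. An ATP-regenerating system helps sustain it.
- Run triplicates, normalise to vehicle and nigericin controls on each plate, and include a reference compound. Vesicle-free wells will reveal fluorescence interference.

If freezing kills activity, screen intact amoebae by flow cytometry with LysoTracker and reserve fresh vesicles for confirming hits.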